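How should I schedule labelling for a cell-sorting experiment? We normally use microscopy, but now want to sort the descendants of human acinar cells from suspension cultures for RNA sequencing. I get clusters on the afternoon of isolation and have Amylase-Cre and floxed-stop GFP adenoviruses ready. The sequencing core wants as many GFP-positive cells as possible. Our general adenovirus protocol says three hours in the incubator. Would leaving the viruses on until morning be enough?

Leave them on until morning, but do it at 4°C. Extra hours in the incubator also give acinar cells time to turn duct-like and switch off the promoter driving Cre. In the refrigerator they retain their identity and can still be transduced. A sorter depends on that recombination just as a microscope does.

Suspend PBS-washed clusters in cold, serum-free Advanced RPMI with antibiotics, and add each adenovirus at a multiplicity of 100. After the overnight exposure, wash and transfer to non-adherent dishes at 37°C in medium with 5% fetal bovine serum. Feed every second day and book the sorter for about five days after rewarming, because cells straight from the cold will look negative. Don't keep your three-hour timing, which can do worse cold than warm, and don't substitute lentivirus.

Treat a yield near 30% as optimistic, since it applies to plated cells and the evidence is slim. Pilot both overnight temperatures on one donor's suspension cultures, include a reporter-only sample to reveal leaky GFP, and confirm acinar specificity early.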